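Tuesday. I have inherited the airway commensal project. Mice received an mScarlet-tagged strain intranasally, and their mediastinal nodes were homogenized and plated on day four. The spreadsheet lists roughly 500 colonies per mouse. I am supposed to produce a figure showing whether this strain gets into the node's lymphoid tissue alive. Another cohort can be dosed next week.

What actually went into those tubes? Each held a node, its capsule and whatever lymphatics clung to it. Bacteria caught in those outer parts could explain all 500 colonies, and I doubt cleaner trimming would remove them. How large this effect is across species is poorly known, so I need to see where ours sit.

I cannot grind and section the same node, so I will split the cohort between culture and imaging. I also need mice given the untagged strain for background, and plates without selection to check that colonies stay red.

Imaging nodes will keep their surrounding tissue. They get 24 hours in 4% paraformaldehyde and 24 hours in 30% sucrose, both at 4°C. Then I will freeze them in embedding medium and cut lengthwise at 10 µm, at several depths.

How much must I image? Expected sightings are N × f, the load times the fraction viewed. If one section is 0.5% of the tissue, I expect 2.5 bacteria, with an exp(−2.5), or 8%, chance of none. Clumping makes that worse. Twenty sections should give about 50, and I will cut the whole node if they are scarce.

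I will stain B220, CD3 and nuclei with DAPI, keeping clear of the mScarlet channel. An antibacterial antibody could confirm identity, though debris would stain too.

The scoring matters most. I will tile complete sections at about 40×, out past the capsule, and place every intact bacterium in surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. The figure will show those counts and the lymphoid fraction for each imaged mouse, beside the cultures.

If plates are positive but bacteria stay around the rim, I can claim only drainage. Bacteria in the B-cell or T-cell zones would support live delivery, though a glowing cell is not necessarily living. Association with CD11c staining would hint at carriage by dendritic cells. Either way, my caption must specify day four.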